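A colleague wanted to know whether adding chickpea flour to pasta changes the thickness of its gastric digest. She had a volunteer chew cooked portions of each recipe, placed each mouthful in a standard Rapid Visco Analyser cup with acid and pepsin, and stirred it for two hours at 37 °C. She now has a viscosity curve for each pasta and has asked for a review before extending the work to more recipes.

Repeat the runs with three vertical baffles on the cup wall, keeping the standard paddle. Chewed pasta that holds together can circle with the paddle in a smooth cup, so the existing curves may poorly represent the digest. The size and direction of that error are unknown. Baffles give the lump fixed edges to break against, whereas cutting down the paddle would probably worsen mixing.

1. Fix three plastic strips, each 1 × 1 × 50 mm, 120° apart. The narrowest gap falls from 1.9 mm to about 1 mm. Confirm that the paddle clears them and that they stay attached in warm acid.
2. Discard the volunteer's first three boluses to let chewing and salivation settle.
3. Determine bolus dry matter for each pasta. Divide 3.1 by that fraction to obtain the grams needed.
4. Bring the bolus to 25% solids with water. Dilute 1:1 with gastric fluid, including pepsin and acid for pH 3, to make about 25 ml.
5. Run a pilot at 120 rpm and 37 °C, and look for pasta riding on the paddle. Adjust the speed or strips if needed, then leave both unchanged.
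6. Run randomised triplicates for 120 minutes, recording every second from the outset.
7. Compare the final baseline viscosities. Separately, note when brief spikes stop in the raw trace. These probably come from fragments over about 2 mm catching at a baffle, so they indicate relative breakdown speed without sizing or counting pieces.
8. Neutralise with bicarbonate and wet-sieve that day, on meshes from about 3 mm to 0.25 mm, to verify breakdown.

The pilot matters because these settings rest on limited experience with other cereal foods, and hard pieces could jam the gap. Report viscosities as comparative, since the strips change the calibrated geometry, and do not infer glucose release from viscosity or breakdown time alone.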